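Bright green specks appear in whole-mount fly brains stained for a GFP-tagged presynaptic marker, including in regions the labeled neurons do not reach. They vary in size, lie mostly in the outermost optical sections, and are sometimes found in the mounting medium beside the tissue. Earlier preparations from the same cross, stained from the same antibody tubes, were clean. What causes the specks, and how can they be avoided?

The specks are most likely antibody aggregates, usually of the fluorescent secondary. These form as a stock ages or is repeatedly frozen and thawed, so tubes that once stained cleanly can start producing them. The clumps are too large to penetrate the brain, so they stick to its surface or drift into the medium, whereas real presynaptic puncta follow the labeled arbors.

Spin the antibody stocks at about 15,000 g for 10 minutes at 4°C and pipette from the top. Make dilutions fresh, wash four times for 20 minutes in PBS with 0.3% Triton, and move the brains to a clean dish before mounting. Precipitate or microbial growth in old blocking serum or buffer can also produce specks, so remake these and pass them through a 0.22 µm filter.

If the problem persists, stain a few brains without primary. Specks in these implicate the secondary, while clean brains point to the primary. Replace whichever is responsible and store the new stock in small aliquots, protected from light. Specks that appear without either antibody, often in several channels, suggest dirty slides or mounting medium.

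Existing stacks are usually still usable where the arbors lie below the affected sections. Exclude those sections or mask to the labeled neurons before counting, using the same rule for every brain.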